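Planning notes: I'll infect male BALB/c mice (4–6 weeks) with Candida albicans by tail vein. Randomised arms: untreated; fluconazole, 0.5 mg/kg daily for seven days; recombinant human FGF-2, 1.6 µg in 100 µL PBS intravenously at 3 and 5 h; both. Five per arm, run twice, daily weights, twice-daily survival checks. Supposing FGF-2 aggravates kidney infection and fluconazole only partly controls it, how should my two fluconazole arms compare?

FGF-2 leaves the circulation quickly, and both doses fall on the first day, whereas fluconazole continues for a week. Could the drug simply erase such an early effect? It would need to suppress infection almost completely in both arms. Candida reaches the kidneys and begins invading within hours, so the FGF-2 arrives as lesions are being established. Fluconazole is fungistatic and, on my assumption, only partly effective at this dose, so an early disadvantage should carry forward.

I therefore expect the combination arm to do worse than fluconazole alone, with greater weight loss, earlier humane endpoints and shorter median survival. Fluconazole alone should be the best of the four arms and FGF-2 alone the worst. Whether the combination falls above or below untreated depends on the relative sizes of the two effects.

I'll compare the two fluconazole arms by log-rank test, stratified by run, with weight curves as support. Ten mice per arm should reveal a large gap, although a modest one may appear only as a trend.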